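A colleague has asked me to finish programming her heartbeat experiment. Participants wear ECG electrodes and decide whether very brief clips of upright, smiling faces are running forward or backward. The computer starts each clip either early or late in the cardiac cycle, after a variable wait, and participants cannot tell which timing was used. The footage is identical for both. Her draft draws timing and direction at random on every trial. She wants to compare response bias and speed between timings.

Is there any reason for me to separate the timings? I would if the second factor were something glaring, like upside-down faces among upright ones. Then looking odd could spill over into answering "backward", and the visible switches could cost time, so I'd use counterbalanced blocks.

But her participants can't tell the conditions apart. They have no obvious category to attach to a response key and no change of display to adjust to. I'll leave her randomization alone and compare criterion and log reaction time within participants, as she intended.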